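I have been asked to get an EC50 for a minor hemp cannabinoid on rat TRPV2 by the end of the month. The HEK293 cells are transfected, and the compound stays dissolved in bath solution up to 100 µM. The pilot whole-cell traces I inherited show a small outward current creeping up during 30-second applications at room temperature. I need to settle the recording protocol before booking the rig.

Each point on such a curve reflects both how strongly channels open and how far opening has progressed when I measure. With a weak agonist, 30 seconds captures an unfinished rise, and solubility prevents me from pushing harder. Prior heat activation will enlarge the current, but at room temperature it may still climb for minutes. I therefore need warm recording too.

Using calcium-free solutions, I will hold at −70 mV and heat once, without agonist, to about 60 °C at 5 °C/s, looking for steep activation near 55 °C. Then I will keep the perfusate at 42 °C, below the heat threshold. After a stable baseline, I will apply 10, 30, 60 and 100 µM, following each to its plateau with voltage ramps. Every cell needs a fresh coverslip, since its neighbors get heated.

I will fit baseline-subtracted currents against concentration c with I = Imax/[1 + (EC50/c)^h], separately at −100 and +100 mV. The EC50 is apparent, for primed channels at 42 °C, and unresolved if the top still rises steeply. Support for this approach is thin, so I will inspect every plateau and heat vehicle and untransfected controls identically.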